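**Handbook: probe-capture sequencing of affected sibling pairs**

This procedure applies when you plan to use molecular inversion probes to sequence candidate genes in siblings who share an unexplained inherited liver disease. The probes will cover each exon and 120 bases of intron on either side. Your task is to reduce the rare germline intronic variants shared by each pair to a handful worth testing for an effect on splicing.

Keep a separate shortlist of variants that overlap mapped branchpoints, and exempt it from SpliceAI and CADD thresholds. Filtering at 0.5 or 20, respectively, loses roughly 90% of known pathogenic human branchpoint variants. The scores belong to the variant, so probe capture suffers the same loss as genome sequencing.

1. Prepare a quality-checked VCF on GRCh37 or GRCh38, because these are the assemblies BPHunter accepts.

2. Run BPHunter before removing any low scorers. A branchpoint change can severely disrupt splicing while scoring zero in SpliceAI, so even a lenient prefilter is unsafe.

3. Retain shared substitutions and deletions that touch positions −2 to 0 of branchpoints lying 3–100 nucleotides before an acceptor. Position 0 is the branch nucleotide. Selecting this way captures over 80% of pathogenic variants attributed to branchpoints.

4. Require a BPHunter score of at least 3 out of 10 to keep the workload practical. Put whole-motif deletions and changes at 0 or −2 on top, since they damage the core of the site that U2 snRNA recognizes.

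5. Favor a sole branchpoint, or the first or second of at most three. Look for a consensus match, several supporting sources and little population variation, which all suggest that the site matters. Give credit for conservation without demanding it.

6. Count variants that create an AG between the branchpoint and the natural acceptor, then try flagging them. This screen is untested, but the known variants that overlap misses are of this type.

7. Choose an RNA assay, because many shortlisted variants appear to splice normally in the limited RNA-seq evidence. Use patient RNA where the gene is expressed, or exon trapping where tissue is unavailable or nonsense-mediated decay could hide the product.

8. Test each pair's best branchpoint candidates for exon skipping and intron retention against controls, in the same batch as their high-scoring variants of other classes.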